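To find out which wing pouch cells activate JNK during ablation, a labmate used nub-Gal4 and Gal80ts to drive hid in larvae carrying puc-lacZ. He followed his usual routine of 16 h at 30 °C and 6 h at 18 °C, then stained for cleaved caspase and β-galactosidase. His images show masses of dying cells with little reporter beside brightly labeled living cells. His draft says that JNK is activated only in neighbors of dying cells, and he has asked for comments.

The images cannot support that sentence, because this schedule can produce the same pattern even when dying cells do activate JNK. After a long pulse and recovery, many are deep into apoptosis, where the reporter is depleted, probably by the death process itself. Their weak staining says little about their earlier signaling.

The essential change is to look earlier, at the cost of a smaller ablation. He should repeat the experiment as follows.

1. Keep the larvae at 18 °C until induction, warm them to 30 °C for just 6 h, and give them 6 h back at 18 °C. Dissect 12 h after the first shift. The wait matters because the reporter takes hours to appear after caspases become active.
2. Fix another group as the pulse ends, expecting caspase staining with little reporter induction. Also put larvae lacking hid through identical shifts to establish the background.
3. Inspect the staining before interpreting it. Should death remain extensive with only survivors labeled, reduce the pulse again. Should caspase be active while the reporter stays at background, allow more recovery first.
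4. Collect discs at 0, 6, 12 and 24 h of recovery. The suggested timing is a qualitative starting point for ptc-Gal4, and nub-Gal4 may have a different window.
5. Add UAS-GFP, which remains visible through recovery, and record driver domain, caspase and reporter separately for each cell.

The last step addresses the word "neighbors." Cells can express hid and live, so his bright survivors may lie within the nub domain and be reacting to their own Hid. Being next to a corpse does not show that they received a signal from it.

If the shorter schedule reveals reporter in caspase-positive cells as well, he should write that both populations activate JNK. For now, he can say only that survivors contain the reporter at the time he sampled.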